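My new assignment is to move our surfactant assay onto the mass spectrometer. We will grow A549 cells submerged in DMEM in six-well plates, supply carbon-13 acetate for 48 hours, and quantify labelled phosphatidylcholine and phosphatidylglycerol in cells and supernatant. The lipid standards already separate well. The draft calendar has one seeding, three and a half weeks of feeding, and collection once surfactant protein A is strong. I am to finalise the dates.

A better detector cannot recover lipid that the cells have stopped making. After that long without splitting, phosphatidylglycerol synthesis is nearly gone and many cells are dying, even though surfactant protein A comes back. That marker cannot set my date.

I will seed 3,000 cells per square centimetre, introduce tracer on day 5 and sample on day 7, when secretion relative to protein should be greatest. I will divide total labelled supernatant lipid by cell protein. The optimum is uncertain in these plates, so my first run will include days 4 and 10.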